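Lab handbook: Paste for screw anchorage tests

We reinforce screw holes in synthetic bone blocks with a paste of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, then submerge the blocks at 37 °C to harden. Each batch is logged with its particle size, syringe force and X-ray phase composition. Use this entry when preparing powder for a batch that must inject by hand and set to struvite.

Phase composition in these pastes apparently reflects water access more than surface area, because struvite binds six waters and dittmarite only one.

1. Keep the Mg3(PO4)2 near 13 µm. Grinding everything finer leaves conversion about unchanged and can replace nearly all struvite with dittmarite, even in small plugs.
2. If injection is difficult, blend three parts coarse powder with one part 3–4 µm powder. Better packing probably frees glycerol for flow.
3. Use the fewest fines that handle acceptably, because they cost struvite.
4. Confirm force and phases, because this guidance rests on one recipe.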